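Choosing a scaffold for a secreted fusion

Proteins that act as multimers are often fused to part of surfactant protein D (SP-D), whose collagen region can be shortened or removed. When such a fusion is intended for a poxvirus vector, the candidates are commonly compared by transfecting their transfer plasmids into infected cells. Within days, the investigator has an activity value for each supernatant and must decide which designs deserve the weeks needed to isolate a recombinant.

Customarily only the winner is built, which assumes that relative yields survive insertion into the genome. They may not. Collagen-containing fusions can lead the screen yet be poorly expressed by recombinants, losing clearly to a collagen-free fusion with a linker. Matching the cassette and cells does not prevent this.

Use the screen to make a shortlist. Test several collagen lengths, including none, with and without a flexible linker after the coiled coil, always retaining that coil and the N-terminal peptide. Then build two or three different active designs in parallel, including both the winner and the best collagen-free candidate.

Compare verified, titred stocks in production cells at equal multiplicity and harvest time. Express activity as the dilution factor giving a fixed, unsaturated signal, and assess secreted yield by reducing immunoblot. The final choice rests on reproducible activity per volume from these infections, with replication matching the empty vector.

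The mechanism is unknown, and evidence is confined to one partner in Copenhagen-strain vaccinia. No correction factor can replace the direct comparison.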